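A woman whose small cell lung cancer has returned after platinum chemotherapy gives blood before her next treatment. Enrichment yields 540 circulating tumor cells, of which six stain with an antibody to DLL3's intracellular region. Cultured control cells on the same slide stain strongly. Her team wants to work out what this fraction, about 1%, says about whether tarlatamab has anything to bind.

Staining requires DLL3 with an intact tail epitope. Drug binding requires the extracellular site. Unstained cells therefore include those with little DLL3 plus any whose splicing changed only the tail. Neither larger counts nor cultured controls separate these groups, so this result means only "cytoplasmic epitope not detected in most cells."

Separating them takes two further measurements. Stain unpermeabilized pretreatment cells for the extracellular domain, and sequence the transcript's tail-encoding region beside a positive control. Surface signal with altered splicing supports a false negative. Evidence for this mechanism remains limited, but check before inferring a missing target.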